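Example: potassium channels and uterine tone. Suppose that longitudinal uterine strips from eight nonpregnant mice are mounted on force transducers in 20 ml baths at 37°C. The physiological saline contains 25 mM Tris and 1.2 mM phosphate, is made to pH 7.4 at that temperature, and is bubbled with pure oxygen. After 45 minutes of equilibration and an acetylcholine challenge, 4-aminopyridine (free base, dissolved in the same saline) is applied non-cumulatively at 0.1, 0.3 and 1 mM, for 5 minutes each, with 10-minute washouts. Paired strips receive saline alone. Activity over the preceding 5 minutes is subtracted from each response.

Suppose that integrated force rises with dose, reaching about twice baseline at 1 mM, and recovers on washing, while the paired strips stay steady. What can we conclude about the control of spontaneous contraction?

The result supports the conclusion that potassium channels sensitive to 4-aminopyridine, most likely voltage-gated ones, normally restrain spontaneous contraction in the nonpregnant mouse uterus. Blocking them removes outward current, which favours depolarisation, action potentials and calcium entry through L-type channels. The graded response and recovery on washing fit reversible block, and the steady paired strips exclude drift or an effect of adding saline.

Since the drug is a free base and alkalinity can stimulate uterine muscle, it is worth estimating the pH change. At the top dose it takes up nearly 1 mM of protons. Tris has a pKa near 7.8 at 37°C, so the saline contains roughly 7 mM of its basic form and 18 mM of its acidic form. Shifting these to 8 and 17 mM raises the pH by a little under 0.1 unit, and the lower doses do proportionately less. That is too small to be a plausible cause of doubled activity, so potassium channel block remains the explanation, although these concentrations do not identify the channel subtype.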